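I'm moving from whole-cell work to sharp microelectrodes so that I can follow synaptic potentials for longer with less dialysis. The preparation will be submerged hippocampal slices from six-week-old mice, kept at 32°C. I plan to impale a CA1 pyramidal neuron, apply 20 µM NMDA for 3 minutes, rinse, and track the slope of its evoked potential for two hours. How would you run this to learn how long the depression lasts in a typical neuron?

A quick average of the impalements that last two hours could pass off the behavior of resistant neurons as typical. In hands-on work with these cells, that dose can leave some irreversibly depolarized, and with a sharp electrode you could easily dismiss them as bad impalements. Changing electrodes gives you no grounds to assume recovery.

Prepare your bath solution with 1.3 mM MgCl₂ and 1 mM sodium ascorbate, both favored in practice for healthier cells, and use it from start to finish. Take your baseline and give the pulse. Then, with no rinse in between, perfuse 100 µM APV for 5 minutes to block NMDA receptors. Wash that out and continue recording. Long-term depression still develops when the block follows the pulse.

Interleave equally long recordings that receive only APV, which will also show how often impalements fail without NMDA. The recipe's advantage over a simple rinse remains unmeasured, so log every lost neuron in both groups. If NMDA-treated cells still fail to repolarize, use a briefer pulse and check that depression survives the change.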